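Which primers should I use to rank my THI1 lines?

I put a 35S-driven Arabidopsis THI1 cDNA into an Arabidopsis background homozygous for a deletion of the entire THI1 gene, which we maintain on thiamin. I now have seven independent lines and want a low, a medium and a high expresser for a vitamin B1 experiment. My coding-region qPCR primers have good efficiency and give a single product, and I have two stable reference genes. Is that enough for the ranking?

Yes, your existing primers will do the job.

Coding-region assays become misleading when a plant makes the same message from both a native gene and a transgene. In Arabidopsis with added THIC and THI1, for example, both totals can remain around wild type despite a greater than tenfold gain in free thiamin. The likely reason is reduced native expression, which seems to affect THI1 even though only THIC has a riboswitch. Those lines need construct-specific primers.

Your background has the whole THI1 gene deleted. There is no native message to rise or fall, so every THI1 transcript you detect comes from the insert.

Grow the lines on the same medium and harvest them at one time of day. Include no-RT controls and the untransformed deletion parent, which should both be blank. Subtract the mean reference Ct from the THI1 Ct, then subtract the corresponding value for a weak confirmed expresser to get ΔΔCt. With efficiencies near 100%, relative expression is 2^(−ΔΔCt). Pick your three lines from that ranking, and measure their vitamin content directly in the experiment.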